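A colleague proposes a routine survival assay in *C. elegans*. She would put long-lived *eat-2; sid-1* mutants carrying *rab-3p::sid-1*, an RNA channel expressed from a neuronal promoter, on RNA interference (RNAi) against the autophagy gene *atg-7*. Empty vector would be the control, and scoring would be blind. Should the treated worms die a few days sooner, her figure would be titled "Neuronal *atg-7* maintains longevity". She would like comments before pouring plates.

The assay can show that *atg-7* matters, but the title goes too far. This transgene gives *eat-2; sid-1* animals an RNAi-responsive intestine, and autophagy knockdown in that organ alone shortens *eat-2* survival by around 10–20%. Blind scoring cannot separate the tissues.

She should pour extra plates of empty vector and RNAi against the intestinal gene *elt-2*, then follow growth from hatching in her strain, its unrescued parent and a strain with normal RNAi. The normal strain must respond, or the RNAi needs fixing. The parent must not, or the background needs replacing. With those controls satisfied, impaired growth in her strain demonstrates gut knockdown.

Healthy growth would not settle what happens in older adults. She should then try comparing silencing of a fluorescent gut reporter against the parent at her assay ages, correcting for autofluorescence at each. Stronger silencing reveals leakage. Equal silencing is informative only with signal to spare, because the parent silences gut green fluorescent protein itself.

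Pending exclusion of the gut, the title should say "in neurons, intestine or both".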